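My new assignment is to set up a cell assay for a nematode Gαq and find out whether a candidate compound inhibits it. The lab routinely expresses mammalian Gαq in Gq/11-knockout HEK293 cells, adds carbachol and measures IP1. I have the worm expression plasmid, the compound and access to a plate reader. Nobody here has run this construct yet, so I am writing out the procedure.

The decision that matters most is to include both RIC-8A and extra M3 from day one. Mouse Gαq manages without them, but a nematode version can be silent alone and stay silent with either one. Poor folding and weak receptor coupling might each suppress the signal, although that is unproven. Trying fixes singly could make me reject both.

1. I will transfect 2.8 million cells in a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine.
2. The joint requirement rests on one protein with one receptor, and findings elsewhere are mixed, so I will check it myself. My pilot covers Gαq alone, with RIC-8A, with M3 and with both, keeping total DNA constant with empty vector. Each condition gets a matched control lacking Gαq. Mammalian Gαq goes in too, though its success cannot show that the conditions suit my protein.
3. After 48 hours, I will put 50,000 cells in each well of a 384-well plate and stimulate for 40 minutes at 37 °C in LiCl buffer, with carbachol ranging up to 100 µM.
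4. I will calculate response = stimulated IP1 concentration − unstimulated IP1 concentration. A condition passes only if the response grows with dose and exceeds its own control across three independent transfections. Should everything be flat, I will inspect expression and localization before calling the protein inactive.
5. I will select the carbachol dose for inhibitor testing from my own curve, because the response can peak below the top dose, and then titrate the compound.
6. Finally, I will confirm any inhibition by calcium mobilization. Apparent potency can differ between the readouts, so I will report each value separately with the agonist dose used.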